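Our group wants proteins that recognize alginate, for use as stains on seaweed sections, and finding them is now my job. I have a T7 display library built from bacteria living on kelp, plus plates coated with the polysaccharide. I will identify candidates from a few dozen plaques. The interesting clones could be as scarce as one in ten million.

I should budget for eight rounds of panning. Sugar binders can gain as little as 10- to 15-fold per round, even when displayed in multiple copies. The customary three would then leave mine at one in 3,000 or fewer, beyond the reach of my plaque sample.

The required count is log(desired odds / initial odds) / log(gain). Climbing from 10⁻⁷ to odds of 1:9 takes five or six rounds, so eight gives me a margin. That gain is uncertain for alginate, so I will measure it using a known binder spiked into insertless phage.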